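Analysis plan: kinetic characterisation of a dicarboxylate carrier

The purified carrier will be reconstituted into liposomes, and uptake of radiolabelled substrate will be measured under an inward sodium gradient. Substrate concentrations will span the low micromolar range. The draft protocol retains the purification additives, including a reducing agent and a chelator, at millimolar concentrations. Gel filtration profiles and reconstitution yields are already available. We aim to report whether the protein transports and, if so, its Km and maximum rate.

Buffer validation will precede fitting, because subtracting empty-liposome counts cannot correct for inhibition. Every additive with at least two acidic groups will be presumed inhibitory until titrated. TCEP takes priority. Although it looks too large for a dicarboxylate site, this flexible tricarboxylate can reduce uptake to blank levels at 5 mM.

For a competitor, the fraction of activity remaining is (Km + S)/(Km(1 + I/Ki) + S), where S is substrate concentration, I is additive concentration and Ki is its inhibition constant. With S equal to Km, an additive at twenty times Ki removes roughly 90% of activity.

Titrations will include additive-free and protein-free controls at matched pH, sodium and potassium. Kinetics will be fitted only where additives leave the initial rate unchanged. If reduction is necessary, we will begin with 5 mM β-mercaptoethanol or no more than 0.5 mM TCEP, verifying either choice because support comes from a single transporter. Inhibition will be described as competitive only if it persists at verified pH and extra substrate relieves it.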